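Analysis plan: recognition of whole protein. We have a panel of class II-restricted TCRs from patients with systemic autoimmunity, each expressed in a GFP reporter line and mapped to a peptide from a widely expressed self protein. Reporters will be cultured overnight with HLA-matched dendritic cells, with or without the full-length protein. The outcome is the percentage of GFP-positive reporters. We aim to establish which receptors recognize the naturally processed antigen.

Test unloaded as well as loaded presenters with HLA-blocking antibody and its isotype, and run same-donor monocytes in parallel. Dendritic cells may display their own copy of the protein, so a truly autoreactive TCR can fail a fold-change cutoff.

For each receptor and presenter, we will report loaded minus unloaded, and unloaded with isotype minus unloaded with blockade. Replicate variation and an irrelevant TCR will set thresholds. Receptors with high, blockable baselines will be retained and assessed for added-protein responses on monocytes, if these are quieter. Claiming an endogenous source will require further donors and knockdown.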